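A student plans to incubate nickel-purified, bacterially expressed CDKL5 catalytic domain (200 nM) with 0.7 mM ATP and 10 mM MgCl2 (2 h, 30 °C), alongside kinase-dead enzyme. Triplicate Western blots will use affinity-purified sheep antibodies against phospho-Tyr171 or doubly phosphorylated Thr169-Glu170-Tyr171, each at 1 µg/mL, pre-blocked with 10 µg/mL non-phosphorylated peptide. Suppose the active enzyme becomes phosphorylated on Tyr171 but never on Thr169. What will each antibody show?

A polyclonal antibody raised against a doubly phosphorylated peptide is a mixture. Some molecules need both phosphates, while others recognise just one phosphate and its neighbouring residues. Affinity purification on that peptide retains both kinds. Blocking with non-phosphorylated peptide removes only binding that needs no phosphate, so even a large excess leaves antibodies directed at phospho-Tyr171 free to bind.

The phospho-Tyr171 antibody should give a clear band with active CDKL5 and little or none with kinase-dead enzyme. The antibody against the doubly phosphorylated motif may well give the same pattern, although Thr169 carries no phosphate. Its strength depends on the antibody batch and cannot be predicted without testing. The kinase-dead lane will not expose this cross-reaction because it lacks both phosphates, and triplicates will simply reproduce it.

A band with the second antibody would therefore not demonstrate Thr169 phosphorylation. The student should test it on dot blots of unmodified, singly and doubly phosphorylated peptides, and pre-block with the phospho-Tyr171-only peptide, which should abolish the band in this case.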